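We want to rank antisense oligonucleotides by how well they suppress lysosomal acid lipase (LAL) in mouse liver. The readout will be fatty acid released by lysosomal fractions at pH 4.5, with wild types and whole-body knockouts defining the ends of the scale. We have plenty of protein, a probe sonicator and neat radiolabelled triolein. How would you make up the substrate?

Best answer: Your recipe will supply the whole surface that the enzyme meets. Proteins often draw on neighbouring molecules to work efficiently, so the simplest surface can make them look weak. Malaria antibodies, for instance, trigger engulfment of protein-coated beads much less potently than of live parasites, possibly because beads lack the dense native coat.

Your equivalent of the bead would be triolein coated only in phosphatidylcholine. LAL performs badly on it, while other acid lipases still work. The two ends of your scale could nearly coincide, and you might discard an excellent oligonucleotide.

Give LAL the negatively charged phospholipids it is known to need. Dry down lipids for 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Sonicate in 100 mM sodium acetate, pH 4.5, then add 5% fatty-acid-free albumin. Confirm that your reference genotypes separate, and rank candidates by how little activity remains sensitive to the LAL inhibitor Lalistat 2 at 20 µM.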